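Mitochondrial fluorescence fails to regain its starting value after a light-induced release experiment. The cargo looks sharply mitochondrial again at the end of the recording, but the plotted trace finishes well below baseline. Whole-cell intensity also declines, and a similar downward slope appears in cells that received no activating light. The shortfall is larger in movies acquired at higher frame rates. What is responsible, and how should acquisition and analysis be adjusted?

This is photobleaching from the imaging light. The decline occurs without activation, affects the whole cell and grows with frame rate, while the sharp final localisation indicates that the cargo is returning.

For analysis, subtract background from each frame, then divide mitochondrial intensity by whole-cell intensity in the same cell and frame. Normalise that ratio to its mean before activation. Bleaching largely cancels, so complete recovery should return to about one. Use a mask that follows the mitochondria, ideally from a separate marker, because a mask drawn from the cargo shrinks during release. If the whole cell is not in view, divide by a decay curve fitted to unactivated cells imaged identically.

For acquisition, reduce excitation power or exposure, using 2 × 2 binning if needed, and illuminate only while the camera is exposing. Spend frames where the signal changes quickly, for example every 1 to 2 seconds during release, every 5 seconds in early recovery and every 30 seconds on plateaus. Aim for under 10% total loss. With uneven intervals, fit bleaching against frame number rather than time.

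To confirm the correction, check that unactivated cells now give flat traces and that different frame rates reach the same plateau. Any remaining shortfall may be real, so extend the dark period and take a single late image to see whether it closes.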